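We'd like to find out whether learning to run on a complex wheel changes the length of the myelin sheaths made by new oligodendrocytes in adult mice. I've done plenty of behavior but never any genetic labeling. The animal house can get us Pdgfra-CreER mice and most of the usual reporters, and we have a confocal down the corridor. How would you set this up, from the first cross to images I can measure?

I'd cross the Rivers Pdgfra-CreERT2 line with Tau-mGFP and use double heterozygotes. Check provenance before ordering: with this reporter, the similarly named, more efficient Kang Pdgfra-CreER can give widespread, seemingly nonspecific GFP that hides individual cells, even after one tamoxifen dose. With Rivers, membrane GFP marks a subset of OPCs and their progeny, outlining new sheaths while older myelin stays dark. mT/mG is a fallback, but it labels more OPCs, crowding the picture.

Pilot tamoxifen at eight to ten weeks old, comparing one and four daily gavages of 200 mg/kg, with vehicle and Cre-negative controls. Stain for GFP and PDGFRα at days 7 and 30, and choose whichever gives well-separated cells. For the experiment, wait a week after tamoxifen, then randomize littermates to complex or locked wheels, adding regular wheels to separate learning from exercise. Start with about eight mice per group, balanced for sex and all housed singly, and log speed and distance.

After four weeks, perfuse with 4% PFA, postfix for a few hours and cut 100 µm sections through motor cortex, where sheaths are easier to follow than in corpus callosum. Stain floating sections for two to three days in 0.5% Triton with chicken anti-GFP (1:1,000) and anti-Caspr, which marks sheath ends.

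Collect confocal stacks at 40x with 0.5 µm steps, matching cortical layers across mice. Trace blind in Fiji's SNT, aiming for at least 100 sheaths from five to ten cells per mouse. Measure only sheaths with both ends visible, and record exclusions, since long ones are cut more often. Treat the mouse as your replicate, and count new cells too, as learning may change their number.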